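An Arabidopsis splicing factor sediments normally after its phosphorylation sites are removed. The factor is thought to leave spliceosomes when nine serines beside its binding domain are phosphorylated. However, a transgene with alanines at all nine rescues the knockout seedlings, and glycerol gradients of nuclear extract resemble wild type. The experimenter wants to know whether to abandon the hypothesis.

Keep it open. Nine substitutions may loosen binding enough to let the factor escape unphosphorylated, hiding a block that fewer would reveal. Mutate only the conserved serines that best fit the kinase consensus, together and in overlapping pairs. If none stand out, try each half and an overlapping middle group. Run these beside wild type and the nine-site mutant, and pursue whichever stays most bound. In future, build them all at the outset. Support for this explanation is limited, so check whether the nine-site protein elutes from spliceosomes at lower salt.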